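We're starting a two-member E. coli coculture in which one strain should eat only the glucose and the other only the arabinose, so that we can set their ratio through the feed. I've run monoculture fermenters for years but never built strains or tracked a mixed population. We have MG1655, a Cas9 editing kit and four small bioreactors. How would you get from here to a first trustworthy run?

I'd build two deletion strains, validate them separately, then mix them in a carbon-limited chemostat, where each sugar's supply sets its consumer's biomass.

- For the glucose eater, delete araBAD. For the arabinose eater, delete ptsG, manXYZ and glk, since ptsG alone leaves substantial glucose growth. Cure the editing plasmids and sequence both genomes.
- Test washed cells in M9 with each sugar, both and neither for 72 hours. Measure growth rates, yields and residual sugars.
- Count the strains on MacConkey base with 1% arabinose, where the arabinose eater is red and its partner pale. Check this against known 1:9, 1:1 and 9:1 mixtures.
- Preculture separately, inoculate together and start feeding when the batch sugars run out. Try 2 g/L total sugar, 37 °C, pH 7 and a dilution rate of 0.1 to 0.15 per hour, well below the slower strain's maximum.
- Run glucose to arabinose feeds of 20:80, 80:20 and duplicate 50:50. After five volume changes, sample daily for counts, sugars and acetate, which both strains can eat.

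Trust the system when the ratios match your yield predictions and follow a feed switch. Keep early runs to about a week and retest final isolates, because the arabinose strain can evolve glucose use again. Allow two to three months overall.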